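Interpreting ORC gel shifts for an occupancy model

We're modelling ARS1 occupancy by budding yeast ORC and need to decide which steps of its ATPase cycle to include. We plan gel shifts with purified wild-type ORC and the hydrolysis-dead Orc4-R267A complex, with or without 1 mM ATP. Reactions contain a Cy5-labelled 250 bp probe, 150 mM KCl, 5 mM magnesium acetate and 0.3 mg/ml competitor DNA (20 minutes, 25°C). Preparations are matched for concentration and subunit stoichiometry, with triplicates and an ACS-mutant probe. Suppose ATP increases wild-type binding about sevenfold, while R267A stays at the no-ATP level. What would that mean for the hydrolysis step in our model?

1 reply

The tempting inference is that a complex unable to hydrolyse ATP fails to bind, so hydrolysis must precede stable occupancy. That only follows if hydrolysis is the sole thing your mutant preparation has lost.

Some alternatives are already well covered. Matched concentration and stoichiometry argue against missing protein or a dropped subunit. Competitor DNA and the ACS-mutant probe will show whether the sevenfold gain is origin-specific. Your salt and magnesium are reasonable, and 1 mM ATP should comfortably saturate the wild-type Orc1 site without being depleted in twenty minutes.

What remains is that withholding ATP removes both nucleotide binding and hydrolysis. Origin recognition by yeast ORC is understood to need ATP bound to Orc1, and origin DNA actually suppresses its hydrolysis. R267 is the arginine finger that Orc4 supplies to that site, so a clean catalytic mutant should still show ATP-stimulated binding. Your hypothetical result would therefore be surprising. The substitution could be disturbing how the interface senses bound ATP under your conditions, or the preparation could be fully assembled yet largely inactive. Either would leave binding at the no-ATP level, and triplicates would reproduce it faithfully.

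You can separate these from a true hydrolysis requirement without relying on the mutant. Add wild-type ORC with 1 mM ATPγS to the same gel, alongside the ATP and no-nucleotide lanes. If this slowly hydrolysed analogue gives comparable ACS-dependent binding, nucleotide binding is very probably sufficient, and the R267A failure reflects some additional defect. If it gives none, hydrolysis becomes worth pursuing, although the analogue could simply be an imperfect mimic.

I would model an ATP-binding step that enables ARS1 binding, and would not make hydrolysis a prerequisite on the strength of that mutant result. I am fairly confident the ATPγS lane will support this. These endpoint shifts would still leave open whether hydrolysis affects later release or helicase loading, so they give you no rate for that step.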